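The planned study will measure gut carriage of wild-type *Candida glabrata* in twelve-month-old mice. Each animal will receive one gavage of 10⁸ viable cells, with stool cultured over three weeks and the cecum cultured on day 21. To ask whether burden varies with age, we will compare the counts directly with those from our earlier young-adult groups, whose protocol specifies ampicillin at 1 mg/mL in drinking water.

The primary outcome will be cecal log CFU/g on day 21. We will calculate CFU/g as colonies × dilution factor × homogenate volume, divided by the product of plated volume and sample mass in grams. Each sampling day's summary will also give the fraction of mice positive and the detection limit. Comparisons will account for shared cages and acknowledge that the age groups were run at different times.

Antibiotics can be a needless disturbance in studies that require intact gut bacteria, since untreated mice can carry this yeast at low levels for three weeks. That outcome is inconsistent across laboratories, and such studies should verify it locally. Here, however, the reference groups received ampicillin, which raises carriage. Putting the older animals on plain water would itself change their burden, and the difference could be wrongly attributed to age.

The new cohort will therefore receive ampicillin at 1 mg/mL on the original schedule, with the same chow, inoculum and plating procedure, and will be analyzed against the earlier groups as planned.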